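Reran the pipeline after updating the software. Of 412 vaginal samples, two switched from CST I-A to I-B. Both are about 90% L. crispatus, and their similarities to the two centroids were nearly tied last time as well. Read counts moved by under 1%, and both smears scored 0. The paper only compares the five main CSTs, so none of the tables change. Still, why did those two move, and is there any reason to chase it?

There's no reason to chase it. Those two samples sit on the boundary between I-A and I-B, and a tiny change in their proportions was enough to tip them over.

Assuming you're using VALENCIA, each sample goes to whichever centroid it most resembles, however narrow the margin. Both subtypes are dominated by L. crispatus, with I-A more completely so, and a sample at about 90% can plausibly fall either way. The update probably changed which few reads survived filtering, denoising or chimera removal, or how a minor taxon was labelled. With the similarities already nearly tied, that is all it takes.

Everything else is reassuring. The other 410 assignments held, read counts barely moved, and Nugent scores of 0 fit either subtype. Both samples are still CST I, which is the level your paper analyses.

Use the new run throughout, record the software and reference database versions, and archive the old output with a line noting the two switches. If you analyse subtypes in future, keep the gap between the top two similarities so that near ties are easy to flag. For this paper, you can carry on as planned.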